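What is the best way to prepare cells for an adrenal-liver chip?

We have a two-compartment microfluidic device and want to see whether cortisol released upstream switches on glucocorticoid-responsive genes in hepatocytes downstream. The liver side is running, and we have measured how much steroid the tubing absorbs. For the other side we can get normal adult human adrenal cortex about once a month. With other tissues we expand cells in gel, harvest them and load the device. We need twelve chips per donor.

Expand the adrenal cells as free-floating aggregates on low-adhesion plates, with no gel, and load your chips by passage three. In Matrigel these cells tend to grow adherently, and you should expect to lose most when you passage them. They proliferate only modestly and form organoids by joining their neighbours, so immobilising them probably works against you.

Begin with the plates. Give 24-well plates two hours at room temperature in 1.6% Pluronic F-127 in PBS, followed by two PBS rinses. Meanwhile, chop the tissue and digest it for half an hour at 37°C with collagenase I at 1,000 U/mL. Stop digestion with 10% serum, filter at 70 µm and plate around 30,000 cells per well straight into liquid medium.

That medium is advanced DMEM/F-12 with B27, GlutaMAX, HEPES, antimicrobials, N-acetylcysteine (1.25 mM), nicotinamide (10 mM), A83-01 (500 nM), Y-27632 (5 µM) and R-spondin1 (500 ng/mL). Early growth requires WNT3A (200 ng/mL) and EGF (50 ng/mL), while FGF2 (50 ng/mL), FGF7 (25 ng/mL) and FGF10 (100 ng/mL) keep the structures intact.

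Feed at three-day intervals, taking care to retain everything that floats. Look for organoids during week one, and revisit the coating if cells flatten onto the plastic. Use the ratio of recovered to seeded cells at each passage to decide how far and when to split that donor. Reach twelve chips by starting enough wells, because older organoids can look healthy for months while expanding very little.

Before connecting the liver compartment, confirm ACTH-stimulated cortisol release and predominantly NR5A1-positive, CYP11B1-positive cells. You will have fasciculata-like tissue without normal zones or a medulla.

This advice rests on one group's experience, and other matrices might work. If the device needs an anchoring gel, embed some surplus cells and compare their recovery after a passage with that of floating cells.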